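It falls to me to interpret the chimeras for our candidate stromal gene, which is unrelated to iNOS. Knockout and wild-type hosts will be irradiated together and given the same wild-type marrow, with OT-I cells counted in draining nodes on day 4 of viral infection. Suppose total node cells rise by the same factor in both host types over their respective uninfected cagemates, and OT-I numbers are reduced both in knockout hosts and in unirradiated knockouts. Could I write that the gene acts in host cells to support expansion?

A node gains specific T cells in two ways, by recruiting them and by letting them divide, and a count combines the two. The troublesome case I remember is iNOS. Irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes in nodes draining a viral infection. Their day 4 specific counts lie far below those of control chimeras, even though intact knockouts run at about double the wild-type level. Saying that host iNOS supports proliferation would be unsafe on those counts.

The outcome I am supposing differs in both respects that matter. Each host type swells equally over its own baseline, so trapping is comparable. The knockout hosts also move in the same direction as the intact knockouts, so the chimera reproduces the phenotype I am trying to locate. I need that second fact because swelling alone would not be enough. Wild-type hosts with iNOS-deficient marrow trap lymphocytes and still fail to mirror the intact mouse. With both facts in place, I can use the standard analysis.

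1. I'll pool the same set of draining nodes from each animal and record total live cells.
2. I'll multiply that total by the OT-I fraction of live cells to get specific cells per mouse.
3. I'll divide infected by uninfected totals within each host type and show the matching fold changes.
4. I'll compare OT-I numbers between knockout and wild-type hosts, treating each mouse as one observation and giving the ratio with its confidence interval.
5. I'll place the corresponding comparison for unirradiated mice beside it, so readers can see that the directions agree.

I'll word the conclusion at the level of the host compartment, since that is what differs between these chimeras. If the numbers come out as supposed, I will write that loss of the gene in host cells reduces CD8 T cell expansion.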